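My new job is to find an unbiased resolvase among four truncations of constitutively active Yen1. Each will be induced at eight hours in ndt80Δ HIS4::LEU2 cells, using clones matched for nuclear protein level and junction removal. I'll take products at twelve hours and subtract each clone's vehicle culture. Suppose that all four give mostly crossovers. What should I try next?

The usual fear with truncations is unstable or feeble protein, but matching the clones for abundance and junction removal deals with that.

What bothers me is that the quantity I subtract is being manufactured during the experiment. If an enzyme can raid the feedstock of a background reaction, turning it on turns the background down. Taking away the full control value then shortchanges the enzyme on that particular product.

My vehicle cultures will keep gaining noncrossovers, because double-strand breaks don't cease at the ndt80Δ block. Yen1 probably cuts the newly made intermediates as well as the old junctions, and even the full-length active enzyme looks crossover-specific as a result. I might reject four unbiased constructs and waste months making more.

So I'll change the assay before the proteins, allowing junctions to accumulate and then switching off new breaks. I'll cross the constructs into a REC104-FRB anchor-away background, add 1 µg/mL rapamycin near seven hours, and follow with 4 µM β-estradiol about an hour later. Junctions, crossovers and noncrossovers must hold steady with rapamycin alone, or I'll check depletion and postpone induction. Each ratio will come from the gains between induction and twelve hours in the doubly treated culture, and I'll keep any construct near 1:1.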